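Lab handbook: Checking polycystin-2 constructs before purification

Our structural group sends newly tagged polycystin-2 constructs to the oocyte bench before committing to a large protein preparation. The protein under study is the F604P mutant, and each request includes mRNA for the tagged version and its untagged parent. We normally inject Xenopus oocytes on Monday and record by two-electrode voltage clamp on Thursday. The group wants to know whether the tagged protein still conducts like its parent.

An oocyte's current is the sum of its own background and the flow through open, expressed channels at its surface. For wild-type polycystin-2, that second contribution can stay undetectable through day 5, and measuring it calls for about 90 ng of mRNA and a week of incubation. Here both constructs carry the gain-of-function mutation F604P, which gives current within the ordinary few days. The mutant is also the actual subject of the question, so the Thursday recording is appropriate.

1. Inject 30 ng of each mRNA into separate groups from one frog. Equal doses make the comparison fair, and doubling this dose can kill most cells within five days.
2. Inject a third group with water, because background varies between batches.
3. Keep the cells in ND96 with antibiotic at 16–18 °C for three days. Remove damaged cells daily, since their leak can resemble channel current.
4. Record in buffered 100 mM NaCl with no calcium added, because external calcium reduces the signal. Alternate between groups so that drift affects them equally.
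5. From a holding potential of −50 mV, step for 400 ms to voltages between −100 and +100 mV, spaced 20 mV apart. Read the end of each step, when the capacitive transient has passed.
6. Subtract the mean water-control current at each voltage. Confirm that the parent gives a clear signal, because a failed positive control makes the batch uninterpretable.
7. Compare the amplitudes and shapes of the two curves, and repeat with another frog to allow for batch variation. If they agree, approve the construct. If only the tagged version is weak, check its RNA and surface expression before moving the tag.
8. Label the result as applying to F604P. Its regulation can differ from that of wild type, even in the direction of its response to polycystin-1.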